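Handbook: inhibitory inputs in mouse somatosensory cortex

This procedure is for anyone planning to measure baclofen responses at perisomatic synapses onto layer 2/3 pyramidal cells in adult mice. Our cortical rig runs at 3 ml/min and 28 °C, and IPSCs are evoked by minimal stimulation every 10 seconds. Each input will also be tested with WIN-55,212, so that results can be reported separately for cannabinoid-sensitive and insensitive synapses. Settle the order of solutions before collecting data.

Putting WIN last leaves you blind to input type during the experiment. A brief pulse can come first in juvenile rat CA1 at 10–12 ml/min and 32 °C, where it washes out in about 5 minutes. Whether that happens in mouse cortex on our slower, cooler rig is unknown, so find out as follows.

1. Record a 5-minute baseline and give a vehicle pulse, to reveal chance fluctuations. Average sweeps, including failures, over equal windows.
2. Give 1 µM WIN for 2 minutes and look for a dip. If vehicle produces similar dips, average more sweeps and set your threshold above them.
3. Wash for 5–10 minutes to test recovery. If suppression persists, try a longer wash first.
4. Add a CB1 antagonist. It should increase the IPSC no more than in slices never given WIN, since an extra increase suggests remaining drug action.
5. If you cannot run this check, or washout keeps failing, apply WIN last.
6. If only WIN causes a dip, amplitude recovers and the antagonist comparison passes, adopt the pulse. In each experiment, wash without antagonist, discard unrecovered inputs, and start baclofen from a stable baseline.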